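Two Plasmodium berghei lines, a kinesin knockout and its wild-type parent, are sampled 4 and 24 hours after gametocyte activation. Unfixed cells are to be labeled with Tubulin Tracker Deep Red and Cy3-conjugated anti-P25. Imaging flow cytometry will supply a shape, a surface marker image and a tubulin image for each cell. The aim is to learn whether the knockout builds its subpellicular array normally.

Start with what produces a tubulin image. Dye must enter the cell and then bind polymer, so, as a rough model:

signal above background ∝ dye access × polymer content.

Brightness therefore tracks polymer only if access is constant. At 4 hours, access is adequate and a focus appears. At 24 hours, a normal intact ookinete holds about 60 subpellicular microtubules yet gives almost no signal, which implies very little access. Direct staining could thus make normal and defective ookinetes equally dark. The procedure follows from this.

1. **Access must be raised before staining.** Supplement PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Disperse clumps with a 26-gauge needle and hold back an untreated aliquot. Give the remaining 24-hour cells **250 µg/mL L-α-lysophosphatidylcholine in this buffer for 2 minutes**, then wash in buffer alone. Early samples need no treatment.
2. **Other influences must be matched.** Stain both lines side by side in the same buffer with the tracker at 1:2000 and anti-P25, for 45 minutes at room temperature. Transfer to Dulbecco's PBS without calcium or magnesium, filter at 40 µm and acquire.
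3. **Selection must be independent of access.** Gate by P25, followed by circularity and aspect ratio. Round cells may include unfertilized females and arrested zygotes.
4. **Access remains uneven.** Only some treated cells label, so state the fraction and compare the lines among labeled cells. Between stages, compare patterns alone. If labeling is rare, vary concentration and time to find the mildest treatment that works without distorting cells.
5. **Zero signal still has two explanations.** Confirm a seemingly missing array by fixed-cell immunofluorescence or electron microscopy.

The premise rests on sparse, qualitative evidence, and laboratories do not all agree. Test it in your wild type, where treatment should reveal a peripheral pattern absent from the reserved aliquot.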